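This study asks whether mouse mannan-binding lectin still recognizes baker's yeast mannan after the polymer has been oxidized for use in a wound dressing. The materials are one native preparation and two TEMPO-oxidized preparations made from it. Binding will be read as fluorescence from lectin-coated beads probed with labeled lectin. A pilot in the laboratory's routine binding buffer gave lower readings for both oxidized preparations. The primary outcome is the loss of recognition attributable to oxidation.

The signal gap between carboxylated and native mannan can depend on calcium concentration, even when calcium vastly outnumbers the carboxylates. With the human lectin, 5 mM can overstate the loss, and 30 mM or more can reverse part of it. This is not established for the mouse protein, so we will measure the dependence and apply no correction factor.

All preparations will be titrated at 5, 30 and 100 mM CaCl₂, each maintained during capture, washes and detection. Every level will include blanks and an excess-EDTA control. Twofold dilutions from 100 ng/mL will extend until responses are clearly unsaturated.

We will compute R = oxidized concentration / native concentration at equal blank-corrected signal. A declining R with an unchanged native curve will indicate a buffer-dependent deficit. The primary estimate will be R at the lowest calcium level on its plateau, and we will add levels if no plateau appears. Only this remainder will count as loss that calcium cannot reverse.

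The complete series will be reported, alongside a physiological measurement near 1.2 mM free calcium.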